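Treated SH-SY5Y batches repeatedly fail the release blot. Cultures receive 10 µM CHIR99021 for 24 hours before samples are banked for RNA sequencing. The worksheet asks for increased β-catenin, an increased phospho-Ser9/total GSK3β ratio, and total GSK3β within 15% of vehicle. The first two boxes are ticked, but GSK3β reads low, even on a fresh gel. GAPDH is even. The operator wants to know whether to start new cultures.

The likely fault is in the worksheet. This exposure can decrease GSK3β protein in SH-SY5Y cells in addition to blocking its activity. Keep the samples and revise the criteria.

1. Delete the 15% requirement and state that reduced GSK3β is allowed. Never adjust loading to equalize that band.
2. Recalculate every target as (treated band/treated GAPDH) ÷ (vehicle band/vehicle GAPDH).
3. Release batches that show increased β-catenin with comparable GAPDH. Derive the cutoff from several independent pilots at this exposure, preferably verified with a Wnt reporter, and put it above vehicle variation. Confirm that verified batches pass and vehicle pairs fail.
4. Remove the ratio as a criterion, and log it with both underlying values. Losing total protein raises it even when phosphorylated protein is unchanged, and the inhibitor does not need Ser9 phosphorylation.

Do not substitute a mandatory GSK3β decrease without local validation, because no typical size is established. If GAPDH and the other bands also weaken, investigate loading, transfer and degradation.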